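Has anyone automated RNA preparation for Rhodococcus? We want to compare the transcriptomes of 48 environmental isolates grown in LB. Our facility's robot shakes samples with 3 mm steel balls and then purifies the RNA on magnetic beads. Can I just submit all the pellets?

You could mistake failed extractions for poor cultures, because steel-bead beating rarely gives visible rRNA bands from Rhodococcus. Lysozyme followed by RNA Solo columns nearly always does, but your magnetic chemistry needs a pilot.

Take 10 mg of wet cells from each of three independent cultures, digest in 100 µL of 40 mg/mL lysozyme for 1 h at 37 °C, purify on the robot without beating, and run a gel. If yields suffice and 23S:16S ratios exceed 1, automate that protocol. Otherwise, repeat the pilot with RNA Solo before submitting the collection.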